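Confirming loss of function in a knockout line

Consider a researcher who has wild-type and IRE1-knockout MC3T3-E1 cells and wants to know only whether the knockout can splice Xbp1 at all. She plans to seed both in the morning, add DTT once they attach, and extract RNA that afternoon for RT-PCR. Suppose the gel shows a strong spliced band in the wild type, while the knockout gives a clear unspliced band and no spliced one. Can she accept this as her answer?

She can. The time since seeding matters when the aim is to measure a resting level of splicing or the size of a treatment's effect. MC3T3-E1 cells splice Xbp1 substantially after routine passaging, most strongly at about 6 hours, and regain their baseline by 24 hours. For such measurements, they should be seeded a full day ahead.

This researcher, though, is asking only whether splicing can occur. Replating and DTT both stimulate IRE1, and extra stimulation cannot create a false absence of spliced product. Some of the wild-type band may be due to replating, but her conclusion does not depend on which stimulus produced it. That band shows that the conditions elicit splicing and that the assay detects it. The unspliced band in the knockout shows that its RNA was recovered and its Xbp1 transcript amplified.

Waiting another day would therefore add nothing to this particular test. She should run it on the day of seeding, and read a spliced band in the wild type with none in the knockout as confirmation that the knockout fails to splice Xbp1.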